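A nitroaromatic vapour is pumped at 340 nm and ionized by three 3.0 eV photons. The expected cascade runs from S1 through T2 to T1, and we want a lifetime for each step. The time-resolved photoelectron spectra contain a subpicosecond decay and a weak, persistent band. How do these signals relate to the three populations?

The signal is S(t) = Σ σᵢPᵢ(t), where Pᵢ is a state's population and σᵢ its ionization efficiency. A missing term therefore means that either factor is small, so absence cannot establish speed.

Ionization preferentially removes the excited electron, leaving the cation state with the same hole. Energy conservation at the excited state's geometry gives eKE ≈ 9.0 eV − [E(that cation) − E(excited state)]. Negative electron energy makes σᵢ nearly zero, whatever the lifetime.

Evaluate this for every state, especially triplets lacking low-lying singlet counterparts. Test negative or marginal cases with extreme-ultraviolet probing or transient absorption.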